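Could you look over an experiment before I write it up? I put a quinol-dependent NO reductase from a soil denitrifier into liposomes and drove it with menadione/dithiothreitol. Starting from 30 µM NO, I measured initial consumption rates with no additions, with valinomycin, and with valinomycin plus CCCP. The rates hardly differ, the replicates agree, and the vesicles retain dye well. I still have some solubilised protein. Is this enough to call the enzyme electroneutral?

Not yet. Valinomycin can inhibit this kind of enzyme directly, and adding CCCP does not remove it. Losing about a third of the activity would cancel a 1.5-fold stimulation, however tight your vesicles are. The evidence comes from a single enzyme, so begin by checking yours.

1. Assay the solubilised protein with solvent, valinomycin, CCCP and both compounds, using your working concentrations and donor. Calculate f = rate with ionophore / rate with solvent. No gradient can form in detergent, so any loss is unrelated to uncoupling.

2. Take fresh liposomes and use only a protonophore with f near 1. Try 10 µM CCCP, and test FCCP separately if you substitute it. Dividing your old ratio by f gives only a rough correction, because ionophores partition differently into micelles and membranes.

3. Stop using initial slopes. Above roughly 20 µM, NO can inhibit, sometimes visibly only in uncoupled vesicles, which also hides stimulation. Run separate coupled and uncoupled traces to exhaustion, find the optimum, probably near 5–10 µM, and read both slopes at that same concentration. The respiratory control ratio (RCR) is the uncoupled rate divided by the coupled rate.

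4. Repeat with phenazine methosulfate/ascorbate, in case your donor system makes its own gradient. A non-electrogenic cytochrome c-dependent NO reductase should show no stimulation under matched conditions.

5. If you compare preparations, co-reconstitute an aa3-type cytochrome c oxidase and divide the RCR for NO by that for oxygen. This accounts for batch quality, although the two enzymes usually occupy different vesicles.

A reproducible RCR near 2 that survives these controls supports electrogenicity, without proving pumping or a proton pathway. If it stays near 1, write "consistent with electroneutrality". A gradient-insensitive step could be limiting turnover, and you would need to measure membrane potential directly to resolve that.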